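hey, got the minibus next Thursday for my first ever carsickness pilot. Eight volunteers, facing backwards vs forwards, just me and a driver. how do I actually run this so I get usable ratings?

Have everyone ride both ways, since susceptibility varies too much to compare two groups of four. Seat four forwards and four backwards, then swap, ideally on another day at the same time. If you only have Thursday, leave at least an hour between rides, wait for ratings to return to baseline, and expect some carryover. Use proper belted seats, running smaller groups if few face backwards.

Pick a 20 minute route with frequent bends, stops and safe places to pull over. Rehearse it with the driver at repeatable speeds, and log acceleration on a firmly mounted phone. Keep the cabin near 20 °C, with everyone looking the way their seat faces, without phones or chatting. If the rehearsal seems too gentle, add corners and stops.

Use the 0 to 10 Misery Scale (MISC), which catches symptoms before nausea. Explain it beforehand, then call for ratings at baseline, every two minutes and for ten minutes afterwards. Have people mark a large-print card with a quick glance, because spoken scores influence neighbours. Compare each person's two curves and peaks.

Ask for a raised hand as soon as anyone reaches MISC 5 or more, even between prompts, or wishes to stop. Then pull over, note the time and keep their data. Slight nausea (6) can become vomiting in under a minute, even after steady ratings, and pulling over takes time. Stopping earlier is no guarantee, so put a sick bag at every seat and mention vomiting on the consent form.

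Confirm ethics approval and insurance now, and collect consent and the short MSSQ susceptibility questionnaire beforehand. Bring water and wipes, and let people recover before driving home. Sit facing forwards yourself, with the prompts prerecorded.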